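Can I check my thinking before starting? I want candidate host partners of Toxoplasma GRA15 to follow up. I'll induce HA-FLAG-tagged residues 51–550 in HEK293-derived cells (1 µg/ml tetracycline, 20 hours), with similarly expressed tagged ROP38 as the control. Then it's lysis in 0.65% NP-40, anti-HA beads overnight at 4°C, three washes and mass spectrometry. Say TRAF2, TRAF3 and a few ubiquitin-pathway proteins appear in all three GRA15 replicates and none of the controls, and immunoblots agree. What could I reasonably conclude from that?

The ROP38 comparison is useful because it shares the tag, beads, induction and approximate expression level. Proteins that stick to the resin or to any abundant tagged bait should turn up there too. Recovery in all three GRA15 replicates and no controls, backed by immunoblots, makes a good case for selective association.

I do wonder about making GRA15 in the host cell when the parasite normally delivers it to the vacuole membrane. Could it meet proteins it would never otherwise see? That would matter most if native GRA15 were hidden inside the vacuole, or if the hits came from an unrelated compartment. But GRA15 at that membrane has access to the host cytosol, where TRAFs reside. Type II GRA15 also activates NF-κB, so TRAF adaptors and ubiquitin machinery fit its function. And you're only choosing candidates, which doesn't require every hit to hold during infection. The expression system doesn't undermine that aim.

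You can reasonably conclude that GRA15 residues 51–550 associate reproducibly and selectively with TRAF2, TRAF3 and those ubiquitin-pathway proteins in this system, either directly or within a complex. They're good candidate partners. I'd go ahead and put the TRAFs first, following up with co-immunoprecipitation or vacuole recruitment in infected cells, and knockouts to see whether GRA15 needs them to activate NF-κB.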